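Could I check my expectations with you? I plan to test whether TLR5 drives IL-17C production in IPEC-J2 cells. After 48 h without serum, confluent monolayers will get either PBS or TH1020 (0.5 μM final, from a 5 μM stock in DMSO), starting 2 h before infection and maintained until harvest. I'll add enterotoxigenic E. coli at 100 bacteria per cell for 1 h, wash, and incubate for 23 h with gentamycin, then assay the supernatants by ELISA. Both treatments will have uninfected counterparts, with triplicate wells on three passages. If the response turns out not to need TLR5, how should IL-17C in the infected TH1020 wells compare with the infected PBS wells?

TH1020 interferes with flagellin signalling through TLR5, so the logic is that any IL-17C lost in its presence needed that receptor. That depends on the treatment doing nothing else to the cells, and the compound arrives with its solvent. Going from a 5 μM stock to 0.5 μM is only a tenfold dilution, which puts those wells in 10% DMSO. The PBS wells get none.

That is about a hundred times the usual 0.1%, and your serum-starved cells would sit in it for 26 hours. At that concentration and duration, DMSO disturbs membranes, loosens junctions and suppresses inflammatory gene expression, and it will probably kill or detach a good part of the monolayer. It may also affect the bacteria during their hour of attachment. Since IL-17C has to be induced and synthesised, these effects should mostly push it down.

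So even if TLR5 plays no part, I'd expect much less IL-17C in the infected TH1020 wells than in the infected PBS wells, possibly close to background. It would look just like TLR5 dependence. The uninfected counterparts can't correct for that, because they make little IL-17C to begin with and don't show whether the cells can still respond. Three passages would simply reproduce the artefact.

I'd remake the stock at 0.5 mM or higher, so that the final DMSO is no more than 0.1%, and give the comparison wells, infected and uninfected, the same DMSO concentration throughout. Include purified flagellin with and without TH1020 to confirm that this dose blocks the receptor in your pig cells. With those changes, a response that doesn't need TLR5 should give about the same IL-17C with TH1020 as with vehicle.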